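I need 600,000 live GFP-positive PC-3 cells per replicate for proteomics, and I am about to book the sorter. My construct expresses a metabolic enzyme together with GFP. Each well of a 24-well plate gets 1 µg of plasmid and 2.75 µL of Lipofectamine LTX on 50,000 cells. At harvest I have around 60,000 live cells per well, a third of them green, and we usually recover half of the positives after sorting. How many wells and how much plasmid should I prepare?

Your present figures imply 10,000 recovered cells per well, or 60 wells and 60 µg per replicate. Run one pilot plate before committing, because that DNA dose is probably well beyond the optimum for PC-3. A tenth as much can give substantially more positive cells, possibly approaching double. The likely, though unproven, reason is weaker activation of the DNA sensing that suppresses expression.

Keep LTX at 2.75 µL throughout and test 1, 0.5, 0.25, 0.1 and 0.05 µg in three wells each. Do not replace the missing mass with empty vector, which could provoke the same sensors. Measure live count, green fraction and intensity on days one and two, since your construct may behave differently from a simple reporter.

For each condition, calculate:

Recovered cells per well = live cells × positive fraction × 0.5.

Pick the lowest dose at which this yield plateaus. Divide 600,000 by that yield to get the number of wells, add a margin, and multiply by the dose to get the plasmid required.

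Include a GFP-only sample at the same dose in the proteomics, because antiviral genes may remain induced.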